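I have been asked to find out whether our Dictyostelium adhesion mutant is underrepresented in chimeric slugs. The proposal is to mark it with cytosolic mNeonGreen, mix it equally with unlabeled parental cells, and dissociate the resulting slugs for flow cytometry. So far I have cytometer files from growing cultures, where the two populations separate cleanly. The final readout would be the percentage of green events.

Unfused mNeonGreen can lose most of its brightness between growth and the slug stage, apparently because its C-terminus is free. I could therefore mistake dim mutants for missing mutants. With no partner to put after the fluorophore, I will use Achilles, read at 488 nm through the GFP filter. Not every lab sees this loss, so I will first develop each labeled population unmixed, with matched vectors and promoters. For both markers, I will divide median slug-cell fluorescence by median growing-cell fluorescence after subtracting background, and check that cells remain within my positive gate.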